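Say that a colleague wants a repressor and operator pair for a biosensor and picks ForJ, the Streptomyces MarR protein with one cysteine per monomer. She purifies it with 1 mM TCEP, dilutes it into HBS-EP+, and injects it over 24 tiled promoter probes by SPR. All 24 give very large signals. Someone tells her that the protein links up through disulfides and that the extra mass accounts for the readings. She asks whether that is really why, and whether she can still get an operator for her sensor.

That explanation is possible, but it has not been shown. Oxidation does turn ForJ dimers into a species of twice the mass, probably through the cysteine. Those multimers might inflate the signal, or the oxidized protein might instead grip DNA more tightly regardless of sequence.

She can get her operator without settling this. Oxidized ForJ is expected to respond strongly on every probe, and its specific sites appear only with reductant. The weakness in her attempt is that HBS-EP+ contains none, and TCEP during purification should not be relied on to cover the assay. She should repeat the screen as follows.

1. Add fresh 1 mM DTT to HBS-EP+, and use it both as running buffer and for every protein dilution. This is the change that matters most.
2. Run all 24 probes with and without DTT, using one protein batch so that differences between preparations don't confuse the comparison.
3. Inject 10, 100 and 1,000 nM ForJ at 50 µL/min, with 60 seconds of binding and 60 seconds of dissociation. Keep the highest concentration, as the specific KD can be a few hundred nanomolar.
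4. Read the reference-subtracted response late in each injection. For one dimer per probe, calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, and then %Rmax = 100 × response/Rmax.
5. Look for discrete positives in the DTT run. If everything still binds, try more dilute protein, salt or competitor DNA, and look for aggregation. If nothing binds, try more protein.
6. Align the positive probes to find the site they share.

She should treat binding by the oxidized protein as a separate project, and build her first sensor construct around the site mapped with DTT.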